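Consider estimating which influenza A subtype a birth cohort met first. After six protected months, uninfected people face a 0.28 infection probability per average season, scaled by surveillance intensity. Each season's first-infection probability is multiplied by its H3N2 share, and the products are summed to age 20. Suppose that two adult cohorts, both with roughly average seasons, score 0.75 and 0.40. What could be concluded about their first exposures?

The sum stops at age 20, so anyone first infected later is left out, and the scores could in principle depend on that cutoff. How much this matters depends on the fraction still uninfected at that age.

With a 0.28 infection probability per season, the chance of escaping each season is 0.72. After the six protected months, there are about 19.5 seasons of exposure, and 0.72 raised to that power is roughly 0.002. Even if all those remaining people eventually met H3N2 first, either score would rise by only about 0.2 percentage points. A substantial remainder would require many years of unusually weak circulation, whereas both cohorts had roughly average seasons. The cutoff is therefore negligible beside the 35-point gap between them.

The scores can be read directly as estimated probabilities of first exposure. About 75% of the first cohort met H3N2 first, and about 25% met another influenza A subtype first. In the second cohort, about 40% met H3N2 first and about 60% met another subtype, which would be H1N1 or H2N2 depending on birth year.

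Because roughly 80% of first infections occur within the first five exposed seasons, the difference mainly reflects which viruses circulated during each cohort's early childhood. Under this model, the first cohort was predominantly imprinted by H3N2, and its members were nearly twice as likely as those of the second to have met that subtype first.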